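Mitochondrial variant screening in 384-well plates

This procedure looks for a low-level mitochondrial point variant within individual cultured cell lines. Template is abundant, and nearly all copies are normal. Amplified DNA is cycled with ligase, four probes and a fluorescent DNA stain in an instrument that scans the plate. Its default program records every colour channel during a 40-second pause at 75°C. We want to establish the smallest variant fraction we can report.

A cell line with mixed mitochondrial genomes behaves like a DNA pool, so false joining limits sensitivity. A generous scanning pause seems harmless but apparently permits ligation well above predicted probe melting temperatures.

1. Cut the pause to the briefest that reads every well reliably, disabling unused channels if that speeds scanning. This matters most, since reporting limits may triple with ten seconds more.
2. Make one probe per strand melt at 65–67°C and the other at 69–70°C, to weaken stray pairing during the scan. Allow at least a 10°C margin up to the product's melting point.
3. Keep the plate chilled while loading, because probes can join without template.
4. Spread about 25 normal-only controls across it, alongside known fractions, to capture background scatter. Calibration linearity alone conceals the problem.
5. Subtract three standard deviations from the controls' mean threshold cycle, then convert through the calibration line to obtain the detection limit. Subtract ten for quantification.
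6. Repeat for each pause length and retain the best. The effect's size is unconfirmed in this format.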